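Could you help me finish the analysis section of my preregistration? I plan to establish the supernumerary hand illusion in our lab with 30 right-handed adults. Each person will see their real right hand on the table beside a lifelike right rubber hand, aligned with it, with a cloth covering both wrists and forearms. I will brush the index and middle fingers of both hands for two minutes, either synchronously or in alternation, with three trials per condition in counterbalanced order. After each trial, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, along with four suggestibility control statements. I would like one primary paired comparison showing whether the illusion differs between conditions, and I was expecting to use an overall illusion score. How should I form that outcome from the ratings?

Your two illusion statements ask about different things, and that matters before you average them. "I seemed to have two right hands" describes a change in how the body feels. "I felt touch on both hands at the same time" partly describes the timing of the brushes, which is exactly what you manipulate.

Still, it asks where touch was felt, and only one of those hands can feel anything. Someone who merely notices simultaneous brushing has felt touch on one hand. Feeling it on both at once is part of the illusion you want to establish.

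Would your control pull the two ratings apart? That could happen if you changed the rubber hand's identity, say by using a left hand, while keeping the strokes synchronous. Ownership might then fall while the cue for duplicated touch remained, and averaging would dilute the effect. You use the same aligned right hand throughout and remove synchrony, which supports both experiences. Both ratings should therefore fall together, and their average should be steadier than either alone.

Preregister the mean of the two illusion statements across the three trials, giving each participant one score per condition. Compare synchronous with alternating brushing using a paired t test, and report the mean difference with its confidence interval. Keep the four suggestibility statements out of the score and report them separately as a check on general agreement.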